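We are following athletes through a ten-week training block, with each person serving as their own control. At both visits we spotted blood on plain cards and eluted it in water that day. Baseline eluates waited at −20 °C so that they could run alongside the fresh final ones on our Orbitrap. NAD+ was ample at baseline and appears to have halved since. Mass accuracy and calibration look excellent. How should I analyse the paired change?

Hold off on the paired test, because storage alone could produce your result. NAD+ drops while blood sits on paper, yet in water eluates it can grow by half or nearly triple despite freezing. Only your baselines had that opportunity. If they doubled, an unchanged athlete would appear to lose half. The extra material is real NAD+, probably made by surviving enzymes, so high resolution cannot distinguish it.

First, mark the baselines as unreliable. They cannot even show that the athletes began without a deficiency. Neither recalibration nor a common divisor will rescue them.

Second, look for spare baseline spots, but re-extract them only if you have validated that length of card storage. Otherwise, repeat the sampling in another training block.

Third, protect both visits next time. Use guanidinium-coated cards, or mix each new eluate with twice its volume of acetonitrile before freezing. Extract promptly with labelled internal standard.

Finally, since the timing of the increase is poorly known, measure aliquots from several people fresh and after ten weeks. Require agreement within 15% in either direction before interpreting changes.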